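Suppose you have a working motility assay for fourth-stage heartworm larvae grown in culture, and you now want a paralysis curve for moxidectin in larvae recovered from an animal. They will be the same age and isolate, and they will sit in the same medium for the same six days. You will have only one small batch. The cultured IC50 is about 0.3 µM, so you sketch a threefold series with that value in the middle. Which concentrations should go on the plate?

Spend a few larvae on finding the range before you commit the batch. Put both kinds side by side for six days in vehicle and in 1, 10, 100 and about 300 times the cultured IC50, leaving out any dose that precipitates.

Why go so high? Host-reared heartworm larvae need tens of micromolar moxidectin for half of them to stop moving, over a hundred times what cultured larvae of that age need. Your threefold series could end before their curve begins, and you would have used up the batch on a flat line. Do not be reassured by how well your cultures wriggle. Those larvae are stunted and often moult incompletely, and this poor development probably makes them easier to paralyse.

So pencil in 0.3, 3, 10, 30, 60 and 100 µM with matched vehicle, adding 200–300 µM only if it stays dissolved. If the host-reared larvae never reach 50% immotility, report the IC50 as above your highest usable dose. Otherwise, centre the real plate where they cross that mark.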